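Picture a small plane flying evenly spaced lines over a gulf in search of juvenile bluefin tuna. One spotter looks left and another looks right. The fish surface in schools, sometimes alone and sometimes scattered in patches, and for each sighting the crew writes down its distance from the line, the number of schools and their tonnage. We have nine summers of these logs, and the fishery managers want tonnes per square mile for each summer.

Your instinct will be to fit a detection function with patch size as a covariate. But who decides what one sighting is? A patch under the plane may be logged twice, half by each spotter. Far away, it is logged whole. Sightings become fewer and bigger with distance even if nobody misses a fish. The model reads this as loss, covariate or not, and a spurious detection probability of 0.8 adds 25% to your biomass.

So first plot total schools and total tonnes in equal-width distance bands, pooled and by summer, beside sighting counts and schools per sighting. Regrouping preserves those totals. Bootstrap the transects to see whether noise or a few huge patches could conceal a decline.

Where totals stay flat, use a strip transect: D = ΣB/(2wL), with ΣB the tonnage within half-width w and L the distance searched. Bootstrap for intervals, and confirm that narrower strips agree. If totals fall too, narrow the strip or fit detection to individual schools.

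Call the answer a relative index, because flat totals tell you nothing about tuna swimming too deep to see.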